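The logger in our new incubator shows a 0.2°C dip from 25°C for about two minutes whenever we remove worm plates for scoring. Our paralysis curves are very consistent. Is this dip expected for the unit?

Yes, a 0.2°C dip for about two minutes is normal when an incubator door opens, and that is a quick recovery. Agar changes temperature much more slowly than air, so the plates left inside will barely register it, as your consistent curves suggest. There's nothing to adjust. The plates you take out cool more than that at the microscope, so just keep scoring a few at a time and returning them promptly.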